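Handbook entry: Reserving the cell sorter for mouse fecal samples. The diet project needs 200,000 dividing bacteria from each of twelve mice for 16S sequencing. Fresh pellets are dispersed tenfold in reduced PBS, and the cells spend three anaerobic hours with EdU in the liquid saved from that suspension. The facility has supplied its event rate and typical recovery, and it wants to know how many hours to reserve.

1. Mix the saved liquid 1:1 with reduced BHI broth containing hemin. Diluted supernatant alone gives essentially no labeling, which extra sorting cannot rescue. The mixture labels about as well as broth.
2. Pilot this cohort, because labeling varies. Measure the positive fraction of DNA-stained cells and subtract a clicked no-EdU control.
3. Reserve 200,000 ÷ (labeled fraction × events per second × recovery) seconds per mouse.
4. Report the sorted cells as having replication potential, because they were labeled with broth present, outside the gut.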